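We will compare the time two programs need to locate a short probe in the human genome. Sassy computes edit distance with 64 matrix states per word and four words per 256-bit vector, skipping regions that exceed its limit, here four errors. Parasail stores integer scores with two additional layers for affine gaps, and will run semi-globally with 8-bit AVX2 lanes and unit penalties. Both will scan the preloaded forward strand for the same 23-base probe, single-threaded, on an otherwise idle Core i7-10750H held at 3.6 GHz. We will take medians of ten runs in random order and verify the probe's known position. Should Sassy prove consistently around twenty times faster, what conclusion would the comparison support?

Let's see what the designs would lead us to expect. Sassy holds 256 matrix states per vector, while Parasail holds 32, giving an eightfold difference in packing. Parasail also updates two gap layers, and a 23-base probe cannot fill its lanes when vectorised along the query. Sassy needs several bit operations per update, but can abandon most locations well before the probe's end, because unrelated DNA soon exceeds four errors. We cannot multiply these factors exactly, but twentyfold is plausible.

Could Parasail's 8-bit scores overflow across three billion bases and invalidate the comparison? With the genome's flanks free, as a semi-global probe search requires, the score range is set by probe length. Unit scoring keeps it within roughly a few tens of zero, comfortably inside −128 to 127. Recovering the known position also checks that the search is configured sensibly.

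Could we be timing the machine's memory instead? Reading roughly 3 GB takes a few tenths of a second, whereas we expect the alignment work to take seconds or longer. Any bandwidth ceiling would mainly restrain the faster program and shrink the ratio. Preloading and the fixed clock remove the other obvious hardware explanations.

We should also ask whether the unequal work makes the test unfair. Parasail computes the full matrix and retains its affine machinery even with unit penalties, while Sassy answers a narrower question. But that narrower question is the job we want done, so avoiding the extra work is a legitimate advantage.

We can conclude that Sassy is about twenty times faster than this Parasail configuration at locating this 23-base probe within four edits, on one thread of this processor. That is consistent with denser packing, simpler scoring and early termination, although the timing does not apportion the gain or establish the same ratio for longer probes or looser limits.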